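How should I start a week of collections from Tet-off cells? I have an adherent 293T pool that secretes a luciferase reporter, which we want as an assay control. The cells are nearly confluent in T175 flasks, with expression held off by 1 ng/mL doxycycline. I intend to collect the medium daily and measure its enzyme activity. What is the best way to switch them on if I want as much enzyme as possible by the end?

Best answer: Take off the old medium and replace it straight away with warm, doxycycline-free complete medium, with no rinse in between. Run about 35 mL slowly down the wall opposite the cells. Change it again after 24 hours, discarding that first batch, and collect daily from 48 hours until the sheet starts coming away substantially.

Most people would reach for PBS to get rid of the drug. But if 0.5 mL stays in your flask, the refill alone takes you to 1 × 0.5/35.5, or about 0.014 ng/mL, ignoring what the cells hold. Tomorrow's change lowers that further. Meanwhile, 293T cells grip plastic poorly, and any you loosen now may be missing from every later collection. That is probably why rinsing tends to give smaller, less consistent totals.

This advice rests on limited experience with Tet-off vector producers, so check it for your enzyme. Run a few flasks each way, count floating cells, and add up activity per mL × collected volume across all days, divided by 175 cm². Decide on that total, since rinsed flasks may lead at first.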